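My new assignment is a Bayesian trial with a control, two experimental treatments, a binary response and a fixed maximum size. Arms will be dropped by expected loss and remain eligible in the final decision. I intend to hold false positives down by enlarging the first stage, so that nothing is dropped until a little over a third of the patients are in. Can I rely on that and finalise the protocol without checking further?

Does delaying work? Yes. In the simulated three-arm design where dropping is known to raise familywise error, a large enough first stage brings it below 5%. It remains higher than the single-stage rate, so I should not promise to recover that.

Can I borrow the fraction? No. A little over a third suits particular response rates, batches and a particular margin, and there is no assurance that it transfers to mine. The remedy includes finding the size by simulation.

So I will first verify that my maximum size, analysed once, gives type I error under 5% and type II error under 20%. Then I need at least 5,000 null runs with dropping enabled at my intended look. If fewer than 5% pick an experimental arm, that look stays. Otherwise, I will lengthen the first stage batch by batch within the same total. Power needs confirming either way.

Should we want early stopping, one reasonable order is to tune its threshold afterwards and validate on 5,000 new runs. I am leaving the first-look size blank until my null runs finish.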